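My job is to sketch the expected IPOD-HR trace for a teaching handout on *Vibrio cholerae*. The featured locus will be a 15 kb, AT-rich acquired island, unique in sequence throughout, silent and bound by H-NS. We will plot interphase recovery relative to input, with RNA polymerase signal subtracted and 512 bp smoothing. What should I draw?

The usual worry with islands is ambiguous read mapping, but this one has no repeats.

What gives me pause is that the height measures recovery. Anything that escapes collection because of its physical state reads low, however plentiful it was. Clumping *Bacillus* can coat a root thickly, shear off in the rinse, and be counted as a mediocre coloniser.

If H-NS complexes escape the interphase, students could likewise take coated DNA for bare DNA. Analogy can't give me the sign, but in *V. cholerae* such islands often do run negative, probably because the complexes partition elsewhere. Positive plateaus tend to be GC-richer and metabolic.

I'll draw a broad trough, marked as provisional. On the real data I'll call domains in both directions, with separate thresholds. Before labelling this one, I'll confirm low polymerase occupancy and check that the trough exists in the plain IPOD-versus-input track, since subtraction can dig troughs of its own.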